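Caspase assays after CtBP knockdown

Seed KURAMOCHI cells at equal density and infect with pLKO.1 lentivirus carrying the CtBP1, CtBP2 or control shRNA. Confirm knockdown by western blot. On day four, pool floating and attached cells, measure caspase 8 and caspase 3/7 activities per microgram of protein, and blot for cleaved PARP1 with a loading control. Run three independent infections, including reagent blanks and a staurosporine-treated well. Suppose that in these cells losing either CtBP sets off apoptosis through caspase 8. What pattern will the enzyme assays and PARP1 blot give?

The virus, any polybrene and hairpin expression can all stress cells independently of CtBP. Your control shRNA shares those exposures, so at comparable viral doses they would have to kill a large share of the cells to hide the effect, which is unlikely. If you add puromycin, keep transduction efficiencies similar, because your pooled floaters would include cells killed by selection.

Harvesting and lysis could also affect the signal. Brief trypsinisation is too short to produce much apoptosis, and washing removes both trypsin and serum protein that would distort your normalisation. Keeping the floaters retains the cells you most need. An ordinary caspase lysis buffer without cysteine protease inhibitors should preserve their activity.

The caspase 8 substrate, usually an IETD peptide, is also cleaved by other caspases, including caspases 3 and 6. That may supply an appreciable part of its signal, but it pushes in the same direction as the activation you are supposing. It only limits your ability to prove from these assays that caspase 8 acts first.

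You should see higher caspase 8 and caspase 3/7 activities per microgram with either knockdown than with control shRNA, probably with the larger rise in caspase 3/7. The roughly 89 kDa PARP1 fragment should increase against a steady loading control, with some loss of the 116 kDa form if your antibody detects it. The two knockdowns need not be equally strong. Blanks should stay low, while staurosporine should raise caspase 3/7 activity and PARP1 cleavage, and may raise the caspase 8 reading too.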